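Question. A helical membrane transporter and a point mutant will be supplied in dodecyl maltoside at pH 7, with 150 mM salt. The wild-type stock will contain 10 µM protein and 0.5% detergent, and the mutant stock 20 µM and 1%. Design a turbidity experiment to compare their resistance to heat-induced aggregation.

Model answer. One stock is a scaled-up version of the other. Such mixtures need not behave alike, because each component has its own dose response.

For a β-barrel in LDAO, increasing protein and detergent proportionally raises the aggregation midpoint, seemingly because detergent protection dominates. The mutant might gain a similar false advantage. However, excess detergent can destabilise helical proteins, so the direction here must be measured.

An equal detergent-to-protein ratio cannot be trusted to make the scans comparable. Using wild type, vary protein from 2 to 10 µM in 0.5% detergent. Separately, vary both eightfold, from 1.25 µM in 0.0625% up to the stock. Both series are necessary because their trends may oppose each other. Verify folding, and read at 340 nm against detergent-matched blanks. Select a low concentration giving a complete transition, then compare the proteins at identical protein concentration, detergent concentration and heating rate, such as 1°C/min.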